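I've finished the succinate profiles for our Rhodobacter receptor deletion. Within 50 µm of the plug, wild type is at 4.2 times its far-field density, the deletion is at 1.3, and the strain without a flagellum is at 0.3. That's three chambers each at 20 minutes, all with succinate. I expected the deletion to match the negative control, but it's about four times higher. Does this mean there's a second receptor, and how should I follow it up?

No, these numbers aren't yet evidence for a second receptor. An indifferent swimmer should give about 1, so your deletion has lost roughly 90% of the wild-type excess. The fourfold difference comes mostly from the nonflagellate strain being depleted. Loading probably leaves a cell-poor layer of liquid around the plug, which swimmers enter quickly and nonswimmers barely fill in 20 minutes. If so, that strain should show a gap straight after loading, even around a buffer-only plug.

The control you need is the deletion itself with a buffer-only plug. Run deletion and wild type with and without succinate, matching pH and sodium, using independent cultures on at least three days. Check that both swim similarly, and keep illumination dim and constant, since Rhodobacter responds to light and oxygen.

If the deletion gives about 1.3 with both plugs, you have no detectable residual response, and the small excess is probably swimmers lingering at the surface. Complement the deletion to confirm that the receptor accounts for the loss.

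If succinate reproducibly beats buffer, try 0.1, 1 and 10 mM and include a motile but nonchemotactic mutant. Accumulation in that strain would suggest an effect on swimming speed or sticking. If only your deletion accumulates, further receptor knockouts become worthwhile, bearing in mind that succinate metabolism can also drive energy or oxygen taxis.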